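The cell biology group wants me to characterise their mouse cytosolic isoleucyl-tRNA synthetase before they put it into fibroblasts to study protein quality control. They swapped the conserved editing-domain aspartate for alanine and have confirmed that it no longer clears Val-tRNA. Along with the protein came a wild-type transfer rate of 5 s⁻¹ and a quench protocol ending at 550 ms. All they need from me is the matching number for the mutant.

The usual move would be to rerun the wild-type protocol, but that assumes a distant editing mutation leaves synthesis untouched. This one can slow it severalfold, and normal transfer in the *E. coli* version promises little for a mouse protein. If mine runs at 1 s⁻¹, less than half the product will have formed by the final quench.

So I'll plan for 1 to 5 s⁻¹. Slowed transfer has been established in only one orthologue, which makes my own pilot the deciding evidence. With adenylate preformed and labelled tRNA limiting, I'll stop one reaction at 0.42 s and another at 5.5 s, roughly three and forty wild-type half-lives. After blank subtraction, early over late gives f, and k = −ln(1 − f)/0.42 s.

Five more points, doubling from a quarter of the new half-life, will support a single-exponential fit. I want a clear plateau and the same k with double the enzyme. If transfer is slow, I'll warn the group that their cells' phenotype could reflect slower charging as well as lost editing.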